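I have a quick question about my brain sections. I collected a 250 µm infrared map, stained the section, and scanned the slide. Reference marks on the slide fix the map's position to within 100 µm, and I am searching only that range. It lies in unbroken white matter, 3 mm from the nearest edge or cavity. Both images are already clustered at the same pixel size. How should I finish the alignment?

Maximize ordinary mutual information within your search range. At each shift and plausible angle, tabulate the joint cluster frequencies and compute the two individual label entropies minus their joint entropy, then keep the highest score.

A background penalty matters when candidate windows contain glass, because tissue lying on glass can count as agreement and attract the match. Your reference marks confine every candidate to unbroken tissue, so the glass elsewhere never enters the calculation. Check that fiber tracts line up and that the position holds with different cluster counts.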